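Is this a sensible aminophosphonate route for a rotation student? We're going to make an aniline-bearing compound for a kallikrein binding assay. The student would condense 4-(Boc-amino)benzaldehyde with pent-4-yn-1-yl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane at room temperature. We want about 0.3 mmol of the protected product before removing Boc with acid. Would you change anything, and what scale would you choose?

Run it as written, starting from about 1 mmol of aldehyde. Boc-protected anilines give roughly 30–50% in this Birum-Oleksyszyn condensation when the product is a diphenyl ester, so that should supply around 0.3–0.5 mmol.

You may come across advice to avoid Boc in this reaction. It concerns the doubly protected aliphatic amines used for lysine and ornithine analogues. Double-Boc 5-aminopentanal manages only 5% or less, which is why the lysine analogue is better made from 5-azidopentanal, with the amine released later. Your nitrogen is a Boc-protected aniline, for which the ordinary route gives useful amounts, so you have no reason to bring in an azide.

Your choice of triphenyl phosphite also settles the catalyst, since copper triflate in dichloromethane serves well for diphenyl esters.

Have the student stir the aldehyde, carbamate, phosphite and catalyst for 16 hours at room temperature, then work up and purify the product. Tell them that a yield of about a third is normal here, and let them carry it straight into the acid deprotection.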